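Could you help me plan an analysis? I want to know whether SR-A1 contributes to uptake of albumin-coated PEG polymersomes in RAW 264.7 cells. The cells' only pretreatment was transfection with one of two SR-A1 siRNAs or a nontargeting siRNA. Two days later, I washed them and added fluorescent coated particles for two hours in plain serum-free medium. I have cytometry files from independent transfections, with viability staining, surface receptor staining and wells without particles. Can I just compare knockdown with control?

Yes, the direct comparison suits your question. It becomes unreliable when saturating fucoidan serves as the blocker, because fucoidan can raise bare polymersome uptake in serum-free RAW 264.7 cells and thereby disguise inhibition. You lowered the receptor with siRNA, and your cells never met fucoidan. There is no fucoidan enhancement to measure or adjust for.

I would proceed in this order.

1. Gate single, live cells consistently across samples. Check that viability is comparable among transfections, since unhealthy cells may take up particles differently.
2. Confirm that both targeting siRNAs lowered surface SR-A1 on the day of the assay. An unchanged particle signal means little if most of the receptor remains.
3. Subtract the median of the matching particle-free well from each sample's median, as transfection can alter autofluorescence.
4. For each independent transfection, calculate remaining uptake = corrected knockdown median / corrected nontargeting median. Keep the two siRNAs separate.
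5. Test the log ratios against zero, and report each geometric mean ratio with its confidence interval. Count independent transfections as your replicates, however many cells you acquired.
6. Read the outcome in the ordinary way. A reproducible decrease with both siRNAs supports a contribution from SR-A1. A ratio close to one, with a narrow interval and strong knockdown, argues against a major requirement for it. If the siRNAs disagree despite similar knockdown, suspect an off-target effect.

Avoid presenting the decrease as the receptor's exact share, because residual receptor and other routes can sustain uptake. Cytometry also counts particles stuck to the cell surface, so describe the signal as cell-associated unless you have verified internalization. Showing that albumin itself is the recognized feature would be a separate experiment, but your existing samples can answer whether these coated particles depend on SR-A1.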